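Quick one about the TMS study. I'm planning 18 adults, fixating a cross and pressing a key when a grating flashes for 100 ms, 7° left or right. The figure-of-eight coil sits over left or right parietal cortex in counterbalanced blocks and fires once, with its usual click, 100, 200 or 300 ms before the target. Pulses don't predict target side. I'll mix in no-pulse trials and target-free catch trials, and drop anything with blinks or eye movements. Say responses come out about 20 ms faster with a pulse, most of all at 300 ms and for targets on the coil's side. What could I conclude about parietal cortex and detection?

Let's draw what the participant gets on a pulse trial: a cortical current, plus a loud click and a scalp tap on one side of the head. Our no-pulse trials remove all three together.

First, the click warns that a target is probably coming. Readiness builds over a few hundred milliseconds, so we'd expect more speeding at 300 ms than at 100 ms. Warning effects commonly reach tens of milliseconds, enough to cover our whole 20 ms.

Second, a sound or touch on one side pulls attention there, even when it predicts nothing. That favours targets on the coil's side, again by a comparable amount. Parietal disruption could also give a same-side advantage, so direction can't separate the explanations. Counterbalancing doesn't help because the click moves with the coil, while catch trials and eye monitoring leave covert attention untouched.

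So we could conclude that the pulse event speeds responses, but nothing specific about parietal cortex. Alerting plus spatial cueing is the likeliest reading. We should add sham stimulation at both positions and all three timings, matched for click and scalp sensation, and ideally a lateral active control site. The parietal evidence would then be how real stimulation differs from those controls across timing and target side.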